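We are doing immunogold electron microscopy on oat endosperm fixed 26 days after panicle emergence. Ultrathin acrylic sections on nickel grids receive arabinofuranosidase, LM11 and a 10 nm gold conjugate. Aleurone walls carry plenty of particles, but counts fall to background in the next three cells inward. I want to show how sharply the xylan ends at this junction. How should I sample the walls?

Hold off on sampling, because that edge may mark where the antibody loses access. Gold detection depends on LM11 reaching the backbone just as fluorescence does. Oat walls just inside the aleurone hold xylan that arabinofuranosidase barely exposes and alkali reveals, most likely by stripping acetyl groups.

Float fresh grids on 2 M urea for 30 minutes, rinse well, and transfer them to NaOH. Keep enzyme-only and buffer-only grids from the same ribbon. Try 0.1 M for 30–60 minutes at room temperature, alongside weaker and shorter treatments. These conditions are not established for ultrathin sections, so inspect the walls and choose the least severe treatment at which counts level off.

Rinse on PBS drops until neutral, block with 1% BSA, and label all grids together. Include alkali-treated controls with xylanase digestion and with LM11 preabsorbed on wheat arabinoxylan. Both should fall to background.

Then count particles per wall area in random fields from each layer and several grains. If gold appears beyond the junction after NaOH, xylan does not end there. Report counts as accessible epitope rather than xylan concentration.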